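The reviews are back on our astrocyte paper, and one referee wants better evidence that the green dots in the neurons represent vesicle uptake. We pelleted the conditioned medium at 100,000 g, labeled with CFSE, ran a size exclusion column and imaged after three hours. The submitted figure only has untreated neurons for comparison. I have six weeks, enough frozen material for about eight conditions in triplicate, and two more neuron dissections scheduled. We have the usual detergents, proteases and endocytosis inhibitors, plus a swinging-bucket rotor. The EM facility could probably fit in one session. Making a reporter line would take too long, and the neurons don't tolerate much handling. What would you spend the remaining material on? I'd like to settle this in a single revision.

I'd spend it on showing that the signal needs intact vesicles, since CFSE also labels pelleted protein aggregates.

Run eight conditions: your standard preparation, unconditioned medium processed identically, dye alone, Triton-treated vesicles, proteinase K-treated vesicles, the floated and dense fractions from a bottom-loaded iodixanol gradient, and vesicles with dynasore. Do all treatments before the column to spare the neurons, and include untreated and DMSO wells, which cost no material.

Vesicle signal should float. Brief 1% Triton before labeling may leave the dots undiminished, possibly through surviving vesicles or aggregates, so pilot a larger volume and longer treatment, checking particle loss. Persistent dots wouldn't disprove uptake, but your claim would then rest on the gradient. Protease is less decisive because it also strips proteins needed for uptake.

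Split replicates across both dissections, checking dynasore tolerance in the first. If it's toxic, substitute a chilled incubation. Use EM to look for bilayers in the floated fraction and Triton eluate, and score confocal stacks blind with a membrane counterstain to show that the dots are inside.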